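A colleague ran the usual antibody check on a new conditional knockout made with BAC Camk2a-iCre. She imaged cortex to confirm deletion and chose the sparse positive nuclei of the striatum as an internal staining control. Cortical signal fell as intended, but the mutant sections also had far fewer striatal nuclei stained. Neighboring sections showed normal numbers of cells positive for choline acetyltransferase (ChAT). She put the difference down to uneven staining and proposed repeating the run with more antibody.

Review: The chosen control is probably part of the knockout. This driver recombines in most striatal cholinergic interneurons despite its reputation for projection neurons. When those cells account for nearly all striatal expression, efficient deletion should remove about 80–90% of positive nuclei. Normal ChAT counts show survival and say nothing about whether the gene is intact.

She should keep the antibody concentration and co-stain for the protein and ChAT, processing mutants alongside Cre-negative littermates. The littermates provide the staining control and give f, the fraction of positive cells that are cholinergic. A reporter cross gives r, the fraction of ChAT cells recombined. It should be near 0.8, although that figure is thinly documented and worth measuring.

She can then compare the mutant-to-control density of positive nuclei with 1 − f × r, which assumes protein clearance and sparing of other expressing cells. Exact agreement is unnecessary because loci differ in efficiency. Plentiful ChAT cells with unstained nuclei in mutants alone would support interneuron deletion, and later phenotypes could not automatically be credited to cortex.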